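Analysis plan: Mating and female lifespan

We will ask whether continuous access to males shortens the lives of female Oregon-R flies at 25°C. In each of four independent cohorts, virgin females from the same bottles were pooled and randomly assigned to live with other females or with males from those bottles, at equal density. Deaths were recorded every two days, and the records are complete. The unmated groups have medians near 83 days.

We will first reduce each cohort to one median per treatment, because vial mates are not independent. Hidden infections such as Nora virus can confound lifespan comparisons when groups come from separately maintained stocks. Here, all flies, including the males, share their source bottles and genotype, so neither group has a separate infection history. Unmated lifespan is also healthy. We will therefore proceed without cleaning the stock, fit an ANOVA to the medians with treatment and cohort as factors, and report the effect in this stock with its 95% confidence interval.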